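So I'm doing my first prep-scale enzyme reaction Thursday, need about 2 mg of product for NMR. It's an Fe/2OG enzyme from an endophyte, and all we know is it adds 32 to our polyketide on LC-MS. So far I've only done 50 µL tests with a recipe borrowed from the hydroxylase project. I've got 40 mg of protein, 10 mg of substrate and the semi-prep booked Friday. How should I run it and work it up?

Run it as several small, short reactions and treat the product as fragile, because +32 could be a peroxide as well as two hydroxylations. Free iron and ascorbate can rearrange a peroxide to an isomer of the same mass, so you could purify the wrong compound.

Before Thursday, try 1 mL with samples at 10, 30, 60 and 120 minutes, comparing your recipe with one that has no added iron, since the enzyme may carry enough. I'd start with 0.2 mM substrate, 5 µM enzyme, 2 mM 2-oxoglutarate and 1 mM ascorbate in 50 mM HEPES at pH 7 to 7.5, without DTT or TCEP. If it's inactive, add up to about 5 µM fresh ferrous iron. If your recipe gives a different +32 peak, suspect an artifact and scale up without the extra iron. If the products match, 25 to 50 µM iron is fine. Check that the extracted product survives overnight storage and your HPLC solvent.

On Thursday, commit 5 mg of substrate, about 60 mL if its mass is near 400, and keep the rest for a second attempt. Shake 10 to 15 mL portions in loosely covered 125 mL flasks at room temperature, adding any iron last. Monitor by LC-MS, add enzyme if it stalls, and stop when product peaks.

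Extract immediately three times with ethyl acetate, centrifuging to break emulsions. Acidify mildly only if your compound is an acid. Wash with brine, dry over sodium sulfate, evaporate below 30 °C and store at −80 °C.

On Friday, make a small test injection using water and acetonitrile, keep fractions cold and dry them promptly. Use acetone-d6 or benzene-d6 for NMR, since chloroform can be acidic, and record it the same day.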